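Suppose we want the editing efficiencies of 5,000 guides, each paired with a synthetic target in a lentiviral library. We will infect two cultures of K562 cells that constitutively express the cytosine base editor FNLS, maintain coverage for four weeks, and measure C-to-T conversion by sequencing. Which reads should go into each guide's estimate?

Start with what a read samples. If lineage i makes up a share wᵢ of a guide's cells and has edited fraction eᵢ, measured editing is E = Σwᵢeᵢ. Permanent edits seem to favor the last harvest, but the shares change too. E falls when poorly edited lineages gain ground faster than new edits appear. Coverage limits random changes in the shares, but it does not prevent selection.

In these cells, mean editing and replicate agreement both fall from about three weeks after infection. Whether toxicity or unrelated growth of weakly expressing subclones is responsible is unsettled. Under either explanation, adding reads reduces sampling noise, and the reads estimate a common value only while E is steady.

It follows that we should freeze pellets every three or four days and find the plateau by comparing mean editing, replicate correlation and correlation between days. Expect it around days 10–17. Discard guides with fewer than 100 reads in any sample, then calculate for each replicate:

E = (edited reads summed over stable days) / (total reads summed over stable days).

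Recheck agreement, add the two replicates' counts, and report that ratio with week four left out.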